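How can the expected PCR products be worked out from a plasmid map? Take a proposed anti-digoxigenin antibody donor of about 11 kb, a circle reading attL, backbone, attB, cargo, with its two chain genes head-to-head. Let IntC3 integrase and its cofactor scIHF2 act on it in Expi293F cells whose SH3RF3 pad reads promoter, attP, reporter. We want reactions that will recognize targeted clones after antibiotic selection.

One crossover between att sites, the elements the integrase joins, inserts a whole circle opened at the site used. Three cargo-bearing arrangements follow.

1. Opening at attL gives promoter–attP–backbone–attB–cargo–attL–reporter.
2. Opening at attB puts the cargo first and the backbone after it.
3. Prior loss of the backbone lets the cargo enter alone.

Geometry cannot rank these, but in this system the first predominates among selected, targeted clones.

Now let a promoter primer and a cargo-start primer give a product of length d in arrangements 2 and 3. In arrangement 1, a backbone of length b intervenes, so the product is approximately d + b or fails to amplify. Scoring only length d therefore misses the main class.

A backbone primer facing the promoter restores a short product for arrangement 1. An inserted backbone-only circle could also give that product, so one junction cannot prove the structure.

Accordingly, run both pairs on the selected pool, sequence the bands, and type clones for each route detected. Accept a clone after sequencing both junctions, confirming internal order by PCR and establishing copy number by Southern blot.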